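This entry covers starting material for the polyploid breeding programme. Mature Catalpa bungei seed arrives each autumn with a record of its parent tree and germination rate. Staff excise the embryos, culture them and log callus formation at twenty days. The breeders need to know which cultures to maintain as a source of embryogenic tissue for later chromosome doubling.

1. Start on MS with 1.5 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid, because the customary 2,4-D with little cytokinin tends to produce brown callus that dies.
2. Retain green, compact callus, expected on about half the explants. Embryogenic tissue develops from it later.
3. Subculture on DKW, then return yellow-green pieces to MS salts, keeping cytokinin dominant throughout. DKW prepares the tissue, but the embryogenic change comes on MS.
4. Confirm embryo formation for each seed lot, since evidence beyond one genotype is lacking.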